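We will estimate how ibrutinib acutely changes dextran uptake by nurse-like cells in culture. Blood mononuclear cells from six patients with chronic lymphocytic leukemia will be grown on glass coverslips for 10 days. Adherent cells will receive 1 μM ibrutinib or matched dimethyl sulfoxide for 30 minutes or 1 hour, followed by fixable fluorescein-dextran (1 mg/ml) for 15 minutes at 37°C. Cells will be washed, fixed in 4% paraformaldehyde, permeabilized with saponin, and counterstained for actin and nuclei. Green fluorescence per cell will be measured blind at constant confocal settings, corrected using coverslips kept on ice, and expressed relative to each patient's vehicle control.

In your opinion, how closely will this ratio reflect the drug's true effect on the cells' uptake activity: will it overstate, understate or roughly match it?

Your ratio depends on green signal tracking internalised dextran equally well in both arms. Fluorescein is quenched in acidic endosomes, so in live cells a drug that changed acidification could appear to change uptake. Here, fixation and saponin collapse those pH gradients, and both arms are read in the same medium. The fixable dextran is cross-linked in place, and any modest loss during permeabilization should be proportional and cancel in the ratio. The ice coverslips account for surface binding and autofluorescence.

I also considered whether ibrutinib could lower uptake simply by making the cells sick. That would require substantial injury within about 75 minutes, which is unlikely at 1 μM in these macrophage-like cells. Loss of viability at such concentrations generally takes much longer, and your actin and nuclear stains would reveal gross rounding or cell loss. This dose can inhibit kinases besides BTK, but that affects which target you credit, without making the measured drug effect inaccurate.

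I expect the ratio to roughly match the true acute effect on uptake. A 15-minute pulse is short enough that accumulation mainly reflects entry, with limited recycling. Use integrated fluorescence through the whole cell so that changes in spreading don't affect the measurement, and exclude residual lymphocytes by size and morphology. Describe the result as dextran endocytosis, covering macropinocytosis and mannose receptor uptake, since soluble dextran doesn't measure particle phagocytosis.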